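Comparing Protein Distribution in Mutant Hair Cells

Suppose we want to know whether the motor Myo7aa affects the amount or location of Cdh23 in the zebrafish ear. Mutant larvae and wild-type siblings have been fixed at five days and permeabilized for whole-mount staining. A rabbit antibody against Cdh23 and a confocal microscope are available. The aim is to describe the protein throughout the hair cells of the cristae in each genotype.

Detection must suit the faintest relevant compartment, here the cell body. A fluorophore-conjugated secondary can label bundles in both genotypes while missing cell-body Cdh23 even in wild type. A severe loss from that pool would then pass unnoticed.

The stain should therefore be amplified. After the primary, wash, postfix for 20 minutes in 4% paraformaldehyde, rinse and reblock. With washes between reagents, apply biotinylated anti-rabbit (1:250, overnight, 4°C), premixed avidin and biotinylated peroxidase (each 1:100 in azide-free block, 25 minutes), and fluorescent tyramide (1:50 in amplification buffer, 20 minutes). Stop in cold Tris-buffered saline with Tween-20, wash, and image through whole cells.

Adjust conditions on wild type until cell bodies clearly exceed background without the reaction plateauing, then treat all larvae identically. Include Cdh23-deficient and no-primary controls, since background also rises. Assess bundles separately in larvae stained with a conjugated secondary.

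Tyramide signal is nonlinear and supports relative differences, but not fold changes. The evidence for this approach is narrow and qualitative, so compare both stains in your own material.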